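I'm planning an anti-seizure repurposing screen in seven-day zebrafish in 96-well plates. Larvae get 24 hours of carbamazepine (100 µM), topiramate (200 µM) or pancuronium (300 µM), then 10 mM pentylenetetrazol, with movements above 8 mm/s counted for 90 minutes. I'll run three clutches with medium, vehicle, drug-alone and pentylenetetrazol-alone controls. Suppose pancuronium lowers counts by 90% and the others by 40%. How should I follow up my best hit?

My first thought is about what stands between a seizure and a counted movement: the brain has to drive motor neurons, and those have to drive muscle. Pancuronium blocks nicotinic receptors at the neuromuscular junction, and bath concentrations around 300 µM are used to immobilise zebrafish larvae while their brain activity is recorded. It is also a permanently charged molecule with poor access to the brain.

Could weakness alone explain a 90% fall? I think it easily could. Larvae need not even be fully paralysed, only too weak to exceed 8 mm/s, and they will have had 24 hours of exposure. They can survive immobility at this age because much of their oxygen arrives through the skin, so they could look healthy while their brains seize. Three clutches would simply reproduce that effect. The drug-alone wells should help, although resting larvae may cross that threshold so rarely that a further fall is hard to see.

I also wonder about sedation with carbamazepine and topiramate. It could account for part of a 40% reduction, but both have established central anti-seizure actions, so their results are much more credible despite being smaller.

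I would therefore treat pancuronium as a probable false positive from paralysis and would not advance it as the best hit. I'd first inspect the drug-alone larvae for heartbeat and touch-evoked escape, expecting a beating heart with weak or absent escape. For a decisive check, I'd record tectal field potentials or image neuronal calcium in agarose-embedded larvae, without adding another paralytic, and I'd expect pentylenetetrazol-evoked discharges to persist under pancuronium. My follow-up effort would go to carbamazepine and topiramate, using dose-response curves to find concentrations that reduce those discharges while sparing escape responses. Pancuronium is worth keeping as a control for motor impairment.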